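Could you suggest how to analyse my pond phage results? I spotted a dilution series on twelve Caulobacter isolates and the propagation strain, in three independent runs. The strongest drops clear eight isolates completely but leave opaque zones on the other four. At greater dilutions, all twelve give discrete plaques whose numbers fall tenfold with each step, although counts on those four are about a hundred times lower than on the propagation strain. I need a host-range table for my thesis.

You can build the table from the plates you have. Opaque zones need further work when they disappear on dilution without ever giving plaques, because the plate then cannot show whether progeny were made. In that case I would check for a rising titre in broth. Your four isolates give discrete plaques that track the dilution, which already demonstrates replication, so go ahead with the standard analysis.

1. List all twelve isolates as hosts identified by plaque formation.
2. For each run, choose a countable dilution and calculate the titre as plaques multiplied by the fold dilution, divided by the volume spotted in millilitres.
3. Divide each titre by that run's titre on the propagation strain to obtain efficiency of plating.
4. Report the mean and spread across your three runs, with a column describing zone appearance.

The four opaque isolates should come out near 0.01, so describe them as hosts with reduced plating efficiency. Give the medium and incubation temperature in the legend, since the values depend on those conditions.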